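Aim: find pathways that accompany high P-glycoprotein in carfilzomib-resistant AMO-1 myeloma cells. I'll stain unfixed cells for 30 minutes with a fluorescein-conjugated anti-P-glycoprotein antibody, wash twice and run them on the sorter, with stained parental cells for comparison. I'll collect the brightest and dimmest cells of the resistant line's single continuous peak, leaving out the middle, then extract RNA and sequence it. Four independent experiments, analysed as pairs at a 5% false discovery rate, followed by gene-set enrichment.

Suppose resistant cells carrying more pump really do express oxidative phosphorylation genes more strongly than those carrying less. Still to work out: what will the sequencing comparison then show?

On unfixed cells, the antibody binds surface P-glycoprotein, so each cell's fluorescence reflects its pump number plus some staining and measurement variation. A single continuous peak means that abundance is graded, with no separate positive and negative populations. The sorter can still rank cells along that gradient, and the parental cells show how far the signal sits above background.

Could the two fractions end up nearly alike in pump level? The width of the peak would have to be almost entirely noise. That is unlikely for an overexpressed surface protein, which typically varies severalfold between cells, while instrument variation on a well-stained cell is much smaller. Discarding the middle also removes the cells most easily misranked. As a rough illustration, the top and bottom fifths of a bell-shaped distribution have means about 2.8 standard deviations apart. Even if half the variance were noise, the fractions would still differ by about two standard deviations of true pump abundance. Some mixing will soften the contrast, but the fractions will be properly pump-high and pump-low.

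Sequencing then reports average expression in each fraction. Both come from the same culture and go through the same staining and sort, so handling effects are shared, and pairing removes much of the variation between the four experiments. Oxidative phosphorylation involves a large, well-expressed, coordinately regulated set of genes, which suits enrichment analysis on the full ranked list even when individual changes are modest.

Expected result: oxidative phosphorylation genes will be shifted upwards in the bright fraction, and the set should come out as positively enriched, although not every member will pass the 5% false discovery rate alone. ABCB1, which encodes the pump, should also be higher. That identifies oxidative phosphorylation as a pathway accompanying high P-glycoprotein within the resistant line.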